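How much do you know about a stock beyond the reason you ordered it?

HepG2 liver cancer cells contain almost no RNA for NSD1, a chromatin enzyme that most cells make. Someone who knocks it down and sees nothing may decide that other enzymes compensate, when there was probably little to remove.

Mice labelled CD45.1 serve as normal competitors for CD45.2 mutants. In lymphocyte-deficient recipients, however, their CD8 T cells can outnumber even normal rivals, for unknown reasons, making a harmless mutation look damaging. In both cases, the stock's own peculiarity passes for a result.

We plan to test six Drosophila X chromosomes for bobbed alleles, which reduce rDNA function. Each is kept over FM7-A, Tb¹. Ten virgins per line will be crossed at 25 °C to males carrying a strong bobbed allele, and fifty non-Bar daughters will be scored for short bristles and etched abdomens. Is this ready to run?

The test assumes that the background supplies none of the function being measured, and any hidden supply will conceal a defect. As with the mice, the visible label doesn't tell the whole story. Where HepG2 lacks something expected, this balancer adds something, so true bobbed alleles could be dismissed as weak or normal.

FM7-A is an X;4 translocation whose rDNA and essential X tip lie on an unmarked fourth chromosome. That piece separates from Bar and can give non-Bar daughters extra rDNA, so ordinary ratios won't hold. Rebuild the lines first.

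1. Write both pieces into every cross.
2. Rebalance each X over FM7c. FM7-A males need the translocated fourth, so you cannot remove it while relying on them.
3. Make a recessive fourth-chromosome marker homozygous. This excludes the piece, which can otherwise persist after outcrossing.
4. Run the bobbed test with the rebuilt lines.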